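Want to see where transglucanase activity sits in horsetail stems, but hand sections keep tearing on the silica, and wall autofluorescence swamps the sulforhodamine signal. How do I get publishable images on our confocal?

Label the tissue while it is fresh, then image below the damaged surface of thick sections. Embed short pieces of internode in 5% low-melting agarose, filling the central cavity, and cut at 100 to 200 µm on a vibratome with slow advance and frequent blade changes. Practise on young internodes, which have less silica. If mature stems still tear, label 1 mm slices first, then embed in LR White and section near their faces, since the product is covalently attached.

Start with 5 µM sulforhodamine-labelled xyloglucan oligosaccharides in succinate, pH 5.5, for two to four hours in darkness. Wash in ethanol acidified with formic acid, which also removes chlorophyll, then overnight in 5% formic acid. Rinse and mount in glycerol.

Excite at 561 nm and collect at about 575 to 620 nm, avoiding most wall and chlorophyll fluorescence. Use one Airy unit and fourfold line averaging, and take a separate 405 nm scan afterwards for anatomy. If background persists, acquire a lambda stack and unmix it against unlabelled tissue and pure dye. Lifetime separation is a good fallback if available.

For publication, show boiled, no-acceptor and labelled cellobiose controls at identical settings. Horsetail grafts these acceptors onto xyloglucan, mixed-linkage glucan and cellulose, so digest neighbouring labelled sections with xyloglucanase or lichenase before assigning the signal to one activity.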